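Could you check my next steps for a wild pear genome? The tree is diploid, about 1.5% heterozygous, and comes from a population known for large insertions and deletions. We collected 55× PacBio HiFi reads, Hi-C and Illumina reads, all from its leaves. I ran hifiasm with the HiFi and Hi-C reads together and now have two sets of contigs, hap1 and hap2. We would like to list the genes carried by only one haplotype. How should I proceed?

You can run the usual quality checks and compare hap1 with hap2 directly.

Structurally different haplotypes can lose sequence when FALCON-Phase places haplotigs on primary contigs, because it keeps only their aligned spans and drops ends that have no match. Your contigs never went through that step. Hifiasm used the Hi-C reads to phase within the assembly graph, so there is no placement script to change.

1. Run Merqury with the Illumina reads on both haplotypes together. Look for high completeness and few missing k-mers at half the homozygous depth.
2. Check BUSCO completeness and duplication in each haplotype separately.
3. Scaffold each set with Hi-C, inspect the contact maps, and annotate both in the same way.
4. Align the haplotypes and list genes inside segments found in only one. Search the whole of the other haplotype for each gene, including its unplaced contigs.
5. Confirm each candidate with read depth, which should be about half the diploid level, and with HiFi reads spanning the breakpoints. An ordinary contig break can still imitate a missing gene.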